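Dear student,

Can a sensible standard throw out the right answer? In computational drug screening, receptor models are often kept only if they hold a molecule in its crystal orientation. Yet a model with the molecule flipped can find active compounds best, possibly because its pocket fits them better.

Similarly, water laboratories confirm Legionella pneumophila by its need for cysteine and an antibody reaction. Some authentic isolates fail both tests, nobody knows why, and contamination is undercounted. Each field has turned a common trait into a compulsory one.

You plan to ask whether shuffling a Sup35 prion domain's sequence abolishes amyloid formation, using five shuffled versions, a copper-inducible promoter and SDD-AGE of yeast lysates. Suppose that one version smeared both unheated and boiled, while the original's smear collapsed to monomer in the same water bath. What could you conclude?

It would be tempting to make the original's behaviour the definition, but that disqualifies anything real and unconventional. Collapse corresponds to the crystal orientation or the cysteine requirement, and your variant to the odd isolate. You might report that shuffling destroyed amyloid when it had produced a hardier one.

Unfamiliar prion domains can form amyloids that partly endure boiling, some entering the gel only then. That knowledge comes from one natural ortholog, so call yours a candidate heat-resistant amyloid. The original's collapse would show adequate heating. For all five versions, count a polymer smear in either aliquot, then look for thioflavin T-stained assemblies surviving ten minutes in 10% hexanediol in permeabilized cells.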